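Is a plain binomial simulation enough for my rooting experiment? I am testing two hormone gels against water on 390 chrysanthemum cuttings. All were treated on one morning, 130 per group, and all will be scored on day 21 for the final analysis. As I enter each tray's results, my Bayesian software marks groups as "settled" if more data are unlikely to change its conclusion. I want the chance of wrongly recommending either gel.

Yes, it is. If "settled" groups stopped contributing data while remaining selectable, false positives could rise, probably through uncorrected early luck, and you would need to calibrate a larger first stage. But all 130 cuttings per group enter your analysis, so those labels change nothing.

Simulate three binomial counts of 130 with a common, realistic rooting rate, and apply your final decision rule. Repeat this 5,000 times. The fraction recommending either gel estimates your familywise error. Then repeat with a worthwhile gel effect to estimate power.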